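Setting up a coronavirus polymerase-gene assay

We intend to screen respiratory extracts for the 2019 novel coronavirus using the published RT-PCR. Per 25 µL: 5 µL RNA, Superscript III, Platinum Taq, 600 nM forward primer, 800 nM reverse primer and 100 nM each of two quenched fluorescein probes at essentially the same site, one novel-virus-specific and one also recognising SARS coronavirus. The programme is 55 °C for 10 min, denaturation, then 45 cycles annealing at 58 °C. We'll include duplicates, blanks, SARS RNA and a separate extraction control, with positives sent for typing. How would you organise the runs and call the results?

Let's follow what each ingredient does in the tube. The 55 °C step loosens RNA structure while Superscript III remains active and Platinum Taq is largely held inactive. Denaturation then swaps those roles. The unusual feature is that two probes want the same site, so we should ask whether they could hide a weak positive.

Each template strand can bind only one probe, but either probe releases fluorescein when cleaved, so we get signal whichever wins. They target the same strand and should not pair appreciably with each other, and the primers drive amplification regardless. To lose a positive, one probe would have to occupy most templates without being cleaved, and we have no reason to expect that. The second probe adds a little background, which baseline subtraction handles.

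The shared dye does mean that we cannot tell which probe fired, and SARS RNA checks only the broad one. That is adequate for screening with typing to follow. The control RNA can also contaminate neighbouring wells and look exactly like a patient positive, so we keep it dilute and add it last.

We can run the assay as planned. We prepare master mix in a clean area, add extracts elsewhere, intersperse extraction and water blanks, and keep amplified plates sealed. A run is valid when the blanks are flat and the SARS control falls within its established range. Sigmoidal curves in both duplicates mean that SARS-related coronavirus RNA is detected, which we report promptly as presumptive novel coronavirus and send for typing. Two flat wells with a normal extraction control mean not detected, although strong clinical suspicion warrants another specimen. A single positive well or a very late curve, roughly beyond cycle 38 to 40 depending on local verification, calls for re-extraction and repeat. A negative with a failed or markedly delayed extraction control is invalid and must be repeated.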